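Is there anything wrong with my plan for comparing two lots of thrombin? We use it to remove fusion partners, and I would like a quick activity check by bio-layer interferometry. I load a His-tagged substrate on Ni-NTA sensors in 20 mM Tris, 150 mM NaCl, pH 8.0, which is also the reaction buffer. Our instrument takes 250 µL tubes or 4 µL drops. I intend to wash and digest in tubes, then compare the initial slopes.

**Best answer**

Most people would wash and digest in tubes and subtract a buffer blank, and that is the right approach for your experiment.

The vessel becomes a concern when a His tag has to hold on to Ni-NTA at around pH 5.5. Acid weakens the binding, so intact substrate leaches into a tube and imitates cleavage. Under those conditions, the final wash and digestion are moved into 4 µL drops, where net loss essentially stops. Your buffer is at pH 8.0 and contains no chelator, so the tag binds well and that reason for using drops is absent. Tubes also spare you evaporation and a change of vessel type just before the measurement.

Go ahead as follows:

1. Hydrate the sensors, and dilute both thrombin lots in your Tris buffer. Keep the temperature and shaking speed constant.
2. Record a 30-second baseline in a tube of buffer.
3. Load substrate to saturation, reaching the same signal on each sensor. You can load from a drop to save protein.
4. Wash for 60 seconds in a tube, then record 30 seconds in a fresh tube of buffer.
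5. Move to a tube containing 250 µL of thrombin solution.
6. Fit the early linear decline, starting with about 2 to 10 seconds and adjusting as needed. Calculate the rate as −Δsignal/Δtime in nm/s.
7. Repeat with buffer alone in the last tube, and subtract that rate as your ordinary blank.

Run a short dilution series to find where the rate is proportional to thrombin concentration, then measure replicates of both lots at one concentration in that range. The ratio of their corrected rates is their relative activity.

The trace will not return to its starting baseline, since the tagged piece remains on the sensor. If you later need Km or kcat, use a solution assay, because the substrate concentration at the surface is poorly defined.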